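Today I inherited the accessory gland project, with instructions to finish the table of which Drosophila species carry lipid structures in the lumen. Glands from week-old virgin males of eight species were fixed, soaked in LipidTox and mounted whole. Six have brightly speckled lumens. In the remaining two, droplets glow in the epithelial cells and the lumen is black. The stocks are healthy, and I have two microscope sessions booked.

My first impulse is to dissect more males, but if the wall of these species keeps dye out, I would just collect more black lumens. The glowing epithelium only tells me that dye reached the wall, and the six positives only vouch for my reagents and imaging. Both entries stay unknown for now.

The first session goes to the decisive test. I will puncture fixed glands, give them an hour in LipidTox at 1:50 in PBS, and image near the tear after checking in transmitted light that secretion is still there. One bright species gets the same treatment, in case handling destroys the structures. I will skip detergent, since it can strip lipid.

In the second session I will examine living glands by differential interference contrast (DIC) and opened ones after an hour in LysoTracker Deep Red at 1:100. Neither identifies lipid, but both could expose a miss.

LipidTox-positive luminal structures mean present. Two negative dyes on exposed contents, with nothing comparable by DIC, mean no detectable neutral lipid structures. Any disagreement stays unknown.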